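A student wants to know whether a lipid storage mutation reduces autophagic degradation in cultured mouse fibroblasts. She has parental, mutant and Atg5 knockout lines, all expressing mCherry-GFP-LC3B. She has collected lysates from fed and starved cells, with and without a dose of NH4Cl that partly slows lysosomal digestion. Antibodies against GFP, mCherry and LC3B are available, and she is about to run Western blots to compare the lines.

**Question 1. Why is it unsafe to decide in advance that the 27 kDa GFP band will be the readout?**

A reporter with two fluorophores can lose its ATG8-family protein, here LC3B, without the fluorophores separating. In NH4Cl-treated Dictyostelium, the product of RFP-GFP-ATG8a can be the linked pair, about 54 kDa, with no detectable single GFP. If her reporter behaves that way, disregarding the pair as an intermediate would give every line a score close to zero, whatever its autophagic activity. That pattern has narrow support and may not carry over to fibroblasts, which may release free GFP. She has to establish which fragment reports autophagy in her cells.

**Question 2. How does she identify that fragment?**

She first predicts each size from the construct, linkers included. She then runs all three lines under matched conditions, includes the untreated samples and images the membrane from 20 to 100 kDa. The whole reporter, near 70 kDa, should bind all three antibodies. The linked pair should bind anti-GFP and anti-mCherry, whereas free GFP should bind only anti-GFP. Finally, she compares parental and Atg5 knockout lanes. A fragment qualifies if it accumulates in the parent and falls, relative to total reporter, in the knockout.

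**Question 3. How should she calculate and verify the comparison?**

She measures the bands on the anti-GFP blot and removes local background. Her index is P / (P + whole reporter), where P is the summed signal of the qualifying fragments. P may be the pair, free GFP or both. A consistently lower index in the mutant than in identically treated parental cells suggests impaired degradation, but does not give its absolute rate.

She then counts puncta in living cells and calculates red-only / (red-only + yellow). This should shift the same way as the blot, though the fold change need not match.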